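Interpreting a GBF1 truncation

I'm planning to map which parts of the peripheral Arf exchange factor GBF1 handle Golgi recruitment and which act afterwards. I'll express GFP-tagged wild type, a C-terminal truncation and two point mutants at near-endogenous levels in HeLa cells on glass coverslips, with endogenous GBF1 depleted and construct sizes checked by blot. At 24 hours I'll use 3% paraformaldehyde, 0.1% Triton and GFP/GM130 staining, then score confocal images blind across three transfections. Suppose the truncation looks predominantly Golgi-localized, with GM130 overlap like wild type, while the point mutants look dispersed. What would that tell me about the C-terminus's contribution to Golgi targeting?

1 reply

It depends on how a construct with weakened targeting could end up looking like your wild type. Overexpression and clipped-off GFP are unlikely explanations, given your expression levels and blots. GBF1 does dimerize through its N-terminal region, so leftover endogenous protein could carry some truncation to the Golgi, but after good depletion there should be too little to position most of it.

The bigger issue is whether you are seeing most of it. GBF1 exchanges rapidly between membranes and a large cytosolic pool. Paraformaldehyde acts slowly compared with that exchange, and Triton can then wash out whatever was poorly crosslinked. A truncation that is largely soluble in life could leave a small Golgi-bound remnant that looks beautifully localized, though some labs find this effect and others don't. GM130 overlap would be excellent, because it describes where the retained protein sits. Blind scoring and three transfections would reproduce that faithfully, and a lysate blot would not reveal the loss.

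Your dispersed point mutants offer some comfort, since they show that protein away from the Golgi can survive processing. They don't tell you what fraction survives, though, or whether a shorter protein is retained equally well. A mutant with no Golgi binding would look dispersed even after heavy extraction, while one with weak binding could look nearly normal. There is also the possibility that the truncation arrives slowly and leaves slowly, but that limits claims about rates and needn't hold up a first localization map.

I would read your result as fairly good evidence that the deleted region is not essential for some Golgi association, while leaving open a substantial contribution to targeting efficiency. Extraction is only a risk here, but it could put the C-terminus on the wrong side of your recruitment versus downstream divide. Since the GFP is already there, image wild type and truncation live at matched brightness, and compare the Golgi share of total cellular fluorescence before assigning that domain a later role.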